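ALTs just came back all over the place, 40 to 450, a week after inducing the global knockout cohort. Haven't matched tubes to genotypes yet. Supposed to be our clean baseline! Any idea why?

My best bet is that the spread will split by genotype, with controls near a normal 40 U/L and liver injury in the knockouts. Match the tubes first, noting sex, cage and bleed order too.

If only knockouts are high, suspect the deletion, and check whether ALT tracks liver recombination. Cre activation can itself be toxic, so you need induced Cre-only mice before calling it a phenotype.

If Cre-negative mice are high too, suspect the induction. Assuming you used tamoxifen, a week is too early for a clean baseline, since the drug or injection injury can transiently raise ALT. See whether the lightest mice got the most per kilogram, then dose by weight and allow three to four weeks of washout.

If the highs follow pink serum or difficult bleeds, suspect sampling, though hemolysis alone is unlikely to explain 450. Rerun leftovers with AST and CK, as high CK with AST above ALT points to muscle damage from handling.

Weigh and examine the high mice today, and involve your vet if any are jaundiced, hunched or losing weight. Otherwise, rebleed in two weeks and separate the serum promptly. Induction effects should be settling by then. If ALT stays up, take liver for H&E, and bleed the next cohort before induction for a true baseline.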